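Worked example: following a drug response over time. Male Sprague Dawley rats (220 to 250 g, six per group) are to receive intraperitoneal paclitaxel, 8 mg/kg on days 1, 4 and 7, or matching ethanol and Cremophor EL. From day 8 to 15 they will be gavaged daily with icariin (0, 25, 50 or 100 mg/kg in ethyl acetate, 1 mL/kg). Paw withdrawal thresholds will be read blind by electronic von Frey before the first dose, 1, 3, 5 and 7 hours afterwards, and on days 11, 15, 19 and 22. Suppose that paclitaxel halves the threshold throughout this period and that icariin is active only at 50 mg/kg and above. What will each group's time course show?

Electronic von Frey testing records the force at which a rat withdraws its paw, so hypersensitivity lowers the reading and analgesia raises it. Call the normal threshold 100%. Before the first gavage on day 8, all paclitaxel groups will sit near 50%.

Might the ethyl acetate raise thresholds itself? A dose of 1 mL/kg is about 0.9 g/kg and is rapidly hydrolysed to acetate and roughly 0.5 g/kg of ethanol, which a rat clears within a few hours. Any dulling would be slight and brief, and the zero-dose group receives the same amount, so it cannot explain a difference between icariin doses.

Rats given only ethanol and Cremophor EL in place of paclitaxel will stay near 100%. Paclitaxel rats given 0 or 25 mg/kg icariin will have overlapping curves near 50% through day 22. The 50 and 100 mg/kg groups will rise above those curves during treatment, with 100 mg/kg probably higher unless the response has already plateaued.

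The timing of that rise depends on how icariin acts. An acute analgesic action would produce a peak that fades across the hourly readings, whereas gradual suppression of inflammation would give little change on day 8 and clearer separation on days 11 and 15. After dosing stops, a return towards 50% on days 19 and 22 would indicate relief that requires continued treatment, while sustained separation would indicate a benefit that outlasts it.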